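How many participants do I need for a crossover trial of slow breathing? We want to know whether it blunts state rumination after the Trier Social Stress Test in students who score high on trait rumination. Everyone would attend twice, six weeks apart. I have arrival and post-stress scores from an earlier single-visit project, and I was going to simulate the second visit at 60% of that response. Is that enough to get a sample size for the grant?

Best answer: That assumption could leave you badly underpowered. Reliable increases over an early resting baseline can drop from roughly four in ten high ruminators to almost none on repetition, even while heart rate, stress and negative affect still rise. Simulate second-visit rates of about 2–5%, allowing zero to roughly 12%, and include zero and negative mean changes. For your question, I would budget for parallel groups with one exposure.

If you keep the crossover, power a prespecified first-visit comparison between groups. Collect ratings after matched rests before and after stress, plus one immediately before the task. About a third of high ruminators may finish the second visit reliably below the early baseline, but scores can fall before the stressor starts and conceal a later rise. Check both baselines at each visit before calling the response absent or reversed.

Use (post − pre) / (SD × √(2 × (1 − r))), with baseline standard deviation SD and reliability r fixed across visits. Count values above 1.96, below −1.96 and in between separately.

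These expectations rest on one laboratory's healthy volunteers, so pilot both visits.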